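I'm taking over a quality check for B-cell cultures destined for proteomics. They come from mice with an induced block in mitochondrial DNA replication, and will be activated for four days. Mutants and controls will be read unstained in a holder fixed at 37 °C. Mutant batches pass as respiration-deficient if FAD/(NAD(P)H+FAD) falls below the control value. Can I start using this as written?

Temperature drift is the standard worry with live readings, and the holder takes care of it. But the pass rule assumes that an old defect looks like a fresh one. Cells have days here to adjust their metabolism, and whatever accumulates just after a block needn't remain high.

My controls will gain NAD(P)H during activation. The mutants can stay near resting levels, which puts their ratio above the controls' even though they respire less. I could end up throwing away exactly the batches we want. Nobody has proved why this happens, and other labs' results are mixed, so I'll test it before setting any threshold.

I need resting and activated cells of both genotypes, given 45–60 minutes in glucose-free or glucose-containing medium. I'll log both signals, add oligomycin titrated around 10 µM, and wait for the plateau. My provisional pass rule will be little NAD(P)H response where controls clearly rise, and I'll validate it against oxygen consumption.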